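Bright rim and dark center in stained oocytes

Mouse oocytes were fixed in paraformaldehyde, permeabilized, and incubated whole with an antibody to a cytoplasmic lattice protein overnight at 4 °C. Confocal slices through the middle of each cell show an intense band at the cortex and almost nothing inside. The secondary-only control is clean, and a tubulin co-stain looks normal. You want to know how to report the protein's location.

In paraformaldehyde-fixed whole oocytes, lattice proteins such as PADI6 and MATER can develop a false cortical ring as time passes. Even a night in plain buffer before staining produces it, possibly because incompletely fixed protein moves. It resembles poor penetration, but extra detergent or longer incubation will not cure it. Tubulin is much less affected, so that co-stain offers no reassurance.

Before reporting a location, repeat with fresh cells in one day.

1. Fix in 4% paraformaldehyde for 30 minutes, wash, and permeabilize in 0.5% Triton X-100 for 30 minutes.
2. Wash three times for five minutes in PBS with 1% BSA and 0.5% normal serum.
3. Immediately apply primary antibody for one hour at room temperature.
4. Wash, apply secondary for one hour, wash, and mount.

On unsaturated equatorial images, divide mean cortical by mean interior intensity, excluding the nucleus. Expect about one in germinal vesicle oocytes, and confirm any remaining rim in sections.

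Results differ between labs, so also stain some cells after an overnight hold. A higher ratio after waiting indicates the artifact.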